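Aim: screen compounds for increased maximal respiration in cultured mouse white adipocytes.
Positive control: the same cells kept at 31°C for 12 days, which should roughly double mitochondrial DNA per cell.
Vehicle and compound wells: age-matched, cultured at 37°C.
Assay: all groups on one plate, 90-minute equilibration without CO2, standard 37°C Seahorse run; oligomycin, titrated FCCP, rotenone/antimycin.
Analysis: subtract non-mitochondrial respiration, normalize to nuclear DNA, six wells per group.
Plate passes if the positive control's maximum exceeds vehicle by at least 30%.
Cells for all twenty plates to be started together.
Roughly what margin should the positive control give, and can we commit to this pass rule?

The doubling refers to mitochondrial DNA, while your rule depends on oxygen consumption under FCCP, and there is no fixed conversion between them. Maximal respiration depends on assembled respiratory complexes and the fuel reaching them, and genome copy number can rise without either keeping pace.

Suppose the cooled cells do beat vehicle comfortably. Nuclear DNA normalization accounts for cell number, and the rotenone/antimycin subtraction removes non-mitochondrial consumption. Twelve days of cooling might also alter differentiation, but a reproducible increase from that source would still show that a plate can detect higher respiration. I would be content with that result.

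Now suppose they come out level with vehicle, or below it. Age and plate differences are excluded by your layout, and poor uncoupling is unlikely provided the FCCP titration covers both conditions. But you could get exactly that result from a perfectly good assay. Cells adapting to 31°C may build extra mitochondrial material to compensate for slower chemistry, or they may change their fuel preference and enzyme composition in ways that limit respiration in your medium. They then spend 90 minutes equilibrating, presumably at 37°C, followed by the run itself. That is too short to lose much mitochondrial DNA, but long enough for signaling and substrate supply to change. Warming could reveal extra capacity or leave little advantage, and copy number cannot tell you which.

So I can't give you a defensible margin, and I would not assume it is twofold. Even a true gain of 35% would fail a 30% cutoff fairly often with ordinary scatter across six wells. With all twenty plates started together, you would discover this after committing every culture.

Hold off on the rule and first take one pilot plate through the full 12 days and the exact assay, with several six-well sets of cooled and vehicle cells. If the sets clear 30% by well more than their scatter, adopt the rule and start all twenty. If they don't, establish a control with a measured respiratory increase before starting the screen.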